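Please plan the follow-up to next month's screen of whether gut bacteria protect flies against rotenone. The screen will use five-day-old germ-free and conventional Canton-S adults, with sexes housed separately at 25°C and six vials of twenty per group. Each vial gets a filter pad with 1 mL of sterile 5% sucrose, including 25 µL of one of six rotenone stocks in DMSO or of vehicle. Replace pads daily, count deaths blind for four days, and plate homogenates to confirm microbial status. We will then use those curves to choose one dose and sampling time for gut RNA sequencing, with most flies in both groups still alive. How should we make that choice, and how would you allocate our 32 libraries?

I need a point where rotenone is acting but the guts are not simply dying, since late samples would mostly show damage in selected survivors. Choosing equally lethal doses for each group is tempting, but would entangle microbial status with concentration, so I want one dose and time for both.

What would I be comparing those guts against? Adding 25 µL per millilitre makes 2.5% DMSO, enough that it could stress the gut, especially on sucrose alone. Can I assume that both groups tolerate it equally? The screen supposes that bacteria change how flies cope with one chemical, so they might do the same for its solvent. If DMSO harms germ-free flies more, the curves could separate without any protection against rotenone. I can't tell whether it will, but vehicle deaths would only warn me once the screen was spent, and subtracting them would not undo a combined injury.

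I'll therefore cut DMSO tenfold to 0.25% in every group, confirming that the stronger stocks dissolve. Before the screen, I'll compare that vehicle with plain sucrose for four days in each sex and microbial state, going lower if survival differs.

From the resulting curves, I'll take the lowest dose that clearly separates the groups and sample at the last count with about 90% alive in both. The 32 libraries will cover microbial status, rotenone or vehicle, and sex, with four independent vials each, to test whether bacteria change the response to rotenone.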